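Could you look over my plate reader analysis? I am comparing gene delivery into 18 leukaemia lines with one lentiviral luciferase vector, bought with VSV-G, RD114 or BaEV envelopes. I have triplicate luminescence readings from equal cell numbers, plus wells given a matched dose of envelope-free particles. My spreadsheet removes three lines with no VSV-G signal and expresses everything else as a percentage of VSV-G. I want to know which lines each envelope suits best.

Restore those three lines and look at their RD114 and BaEV wells. If either reproducibly exceeds that line's envelope-free background, the shared vector can express luciferase there. Provided the VSV-G stock works elsewhere, its failure then points to its own entry route, and the line may be an excellent target for another envelope.

Remove the percentage column too. VSV-G luminescence depends on entry as well as vector expression, so a line that admits it ten times less readily gets every other score inflated tenfold.

Instead, choose doses where light output is proportional to input, subtract background and divide by stock volume. Call this T. For each envelope, including VSV-G, report log10(T_line/T_reference), using the same stock on one fixed susceptible line. Give undetected signals as upper bounds, and reread negatives later. Lines that stay dark with all three envelopes remain unresolved without an independent entry assay.

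This reasoning is carried over from limited evidence with VSV cores, so confirm any line reached by just one envelope using receptor knockdown or a blocking antibody.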